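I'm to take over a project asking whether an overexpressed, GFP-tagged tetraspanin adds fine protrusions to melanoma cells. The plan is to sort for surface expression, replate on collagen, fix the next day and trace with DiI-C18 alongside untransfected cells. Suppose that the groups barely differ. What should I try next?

Poor expression would be everyone's first guess, but the sorting covers that.

I'm more bothered that a label trusted on normal structures must also reveal new ones. Something built differently can lack the very feature being detected. Certain β-sheet fibrils give no X-ray peak at the customary spacing, possibly through oblique packing, and get mistaken for sheetless material. My dye might overlook induced tubules, and I'd abandon an active protein.

DiI can fill M6a-induced tubules incompletely, though for this tetraspanin I can only suspect it. I'll retrace the same cells independently by GFP and DiI, especially the longest protrusions. If the dye falls short by more than my tracing error, I'll switch to GFP, with a GFP-tagged, non-tubulating membrane protein as the control. Then I'll check whether fixation lowers GFP counts or lengths in either group, and move to live imaging if it does.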